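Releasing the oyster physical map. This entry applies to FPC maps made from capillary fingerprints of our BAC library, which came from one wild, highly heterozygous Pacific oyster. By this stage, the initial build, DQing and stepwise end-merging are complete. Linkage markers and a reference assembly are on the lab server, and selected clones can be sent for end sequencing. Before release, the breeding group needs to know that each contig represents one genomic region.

1. Rank contigs by questionable (Q) clones divided by total clones, discounting tiny contigs with one Q. Inspect those above about 20%, or twice the average, first. The DQer merely retries stricter cutoffs, so strong false joins from the initial build persist, unseen by merge audits.

2. Include marker conflicts, late merges and random low-Q contigs, because errors occur there too.

3. Align repeat-masked end sequences from along each contig for independent evidence. Require unique, consistently oriented pairs within about two mean insert lengths.

4. Declare a chimera when two chromosomes each anchor at least two clones, and examine distant clusters on one chromosome. Remove or correct lone outliers, which do not establish a false join. Allelic clones share an interval and need no split.

5. Rebuild confirmed chimeras at 1e-60. Most will survive, so cut those according to the anchors and confirm one region per piece.

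6. Compare confirmation rates between the high-Q and random samples, then adjust the threshold. Its support is thin and experience elsewhere is mixed, so it only sets priorities.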